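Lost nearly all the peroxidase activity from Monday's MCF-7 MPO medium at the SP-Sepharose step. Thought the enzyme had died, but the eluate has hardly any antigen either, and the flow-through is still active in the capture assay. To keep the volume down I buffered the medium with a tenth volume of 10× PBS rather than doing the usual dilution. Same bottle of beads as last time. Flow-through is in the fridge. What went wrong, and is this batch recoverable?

The salt was almost certainly too high for binding, and the batch should be recoverable. Medium is already at physiological ionic strength, so the 10× PBS took it to roughly 300 mM salt, whereas your usual dilution lowers it. The active flow-through fits that, and there's no reason to blame the beads.

- Dilute the flow-through about fivefold with cold 10 to 20 mM sodium phosphate, without NaCl, at your usual binding pH. Check that pH and conductivity match a normal load, and dilute further if needed.
- Spin or filter out any precipitate, since the extra phosphate can bring down calcium from the medium.
- Mix 1 mL with about 50 µL of equilibrated beads for 30 minutes, then assay the supernatant against a no-bead control. Most of the activity should disappear.
- If it does, load the rest and elute as usual, keeping every fraction. If not, lower the pH to about 6.5 and retest with fresh beads.

Do this in the next day or two, as used medium grows things even in the fridge, and don't add azide, which inhibits MPO. If volume is the obstacle, batch-bind in a bottle overnight in the cold and pour the beads into a column, or dialyse against binding buffer instead of diluting.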